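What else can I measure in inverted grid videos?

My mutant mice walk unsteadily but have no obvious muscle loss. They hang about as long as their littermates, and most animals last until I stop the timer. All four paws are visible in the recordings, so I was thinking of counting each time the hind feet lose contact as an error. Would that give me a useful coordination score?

It could rank your groups backwards. Healthy mice clamber around and may hang by their forelimbs many times more often than ataxic mice, which keep their hind feet anchored. Working blind, count these releases as provisionally good, keeping obvious missed grasps and falls separate. Also count and time pauses, treating more as worse. Start with a 1 s minimum, because many last under 3 s. The evidence is limited, so check within each genotype that frequent releasers also do better on a balance beam. If they do worse, reconsider.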